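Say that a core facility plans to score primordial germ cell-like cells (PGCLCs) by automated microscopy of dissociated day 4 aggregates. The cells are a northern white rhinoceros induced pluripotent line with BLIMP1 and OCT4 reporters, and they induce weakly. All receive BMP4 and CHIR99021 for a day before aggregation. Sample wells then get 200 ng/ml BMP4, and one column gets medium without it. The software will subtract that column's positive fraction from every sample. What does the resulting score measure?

The reference column has already received BMP4 and CHIR99021, so it cannot be assumed to lack PGCLCs.

Let p(d) be the true PGCLC fraction at aggregate dose d, and let b be a small, constant false-positive fraction. The microscope reports approximately m(d) = p(d) + b. The proposed score is therefore

m(200) − m(0) ≈ p(200) − p(0).

This equals p(200) only if p(0) is zero. After such a preinduction, however, added BMP4 can suppress induction, making p(0) the larger term. The score then turns negative, and the best condition is discarded as background.

Background must therefore come from other cells. Set the BLIMP1 threshold on undifferentiated cells and the OCT4 threshold on reporter-free cells, and drop the subtraction.

Since p(d) need not rise with d, measure it at zero, intermediate and 200 ng/ml doses from one preinduced batch. Calculate yield as positive fraction × live cells per aggregate, and compare both quantities. Keep an added dose if it wins. If zero wins, verify SOX17, TFAP2C and OCT4 staining, repeat, and adopt it.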